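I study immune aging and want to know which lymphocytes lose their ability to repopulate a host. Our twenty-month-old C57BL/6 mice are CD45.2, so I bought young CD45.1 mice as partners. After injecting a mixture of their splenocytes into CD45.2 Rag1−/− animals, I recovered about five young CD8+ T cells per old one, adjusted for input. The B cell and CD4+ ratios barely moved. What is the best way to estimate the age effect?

You need young CD45.2 donors before you can estimate it, because age and congenic background currently change together. Ordinary CD45.1 CD8+ cells can gain a two- to tenfold lead in these recipients with no shift among CD4+ or B cells. Your whole pattern could therefore arise without aging.

Run old CD45.2 and young CD45.2 cells from the same substrain in parallel groups, each against one pool of young CD45.1 cells. Keep hosts, sex, dose and collection day alike. Include both groups every time, since the bias varies and rests on little evidence.

Within each lineage, compute log2[(final CD45.2/CD45.1)/(injected CD45.2/CD45.1)] for each mouse. The old group's average minus the young group's average is the age effect, assuming it multiplies with the marker effect. Give its confidence interval, blocking by experiment.

To confirm, transfer old and young CD45.2 cells into separate hosts, remembering that this can miss a purely competitive defect. Add cell counts and division and death measurements before concluding that old cells expand less.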